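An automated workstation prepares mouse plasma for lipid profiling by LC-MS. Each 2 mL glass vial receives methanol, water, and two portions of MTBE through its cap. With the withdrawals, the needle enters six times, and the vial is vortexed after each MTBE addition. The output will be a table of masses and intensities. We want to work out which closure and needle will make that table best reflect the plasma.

Begin with the origin of each peak. An extract contains what dissolves from the sample and reagents, plus what dissolves from every wetted surface.

With an intact PTFE/silicone septum, the wetted face is inert. Six punctures fracture it, and vortexing drives MTBE into the cracks. The wetted surfaces now include silicone, which releases polysiloxanes. Their repeating unit produces peaks 74.019 Da apart, and these compete with lipids for ionization and fragmentation scans. Subtracting a blank cannot restore either loss.

Since solvent reaches every layer, every layer must be inert. It follows that the closure should be a plain PTFE disc, which should reduce these peaks by about two orders of magnitude or more.

Removing the elastomer has two consequences. The disc cannot reseal, so keep waiting vials near 4°C, work promptly, and add labeled standards before extraction. A blunt needle can also core it, so use a conical side-port needle, point style 5.

The size of the reduction rests on one platform. Verify it with blanks given all six punctures and both vortex steps.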